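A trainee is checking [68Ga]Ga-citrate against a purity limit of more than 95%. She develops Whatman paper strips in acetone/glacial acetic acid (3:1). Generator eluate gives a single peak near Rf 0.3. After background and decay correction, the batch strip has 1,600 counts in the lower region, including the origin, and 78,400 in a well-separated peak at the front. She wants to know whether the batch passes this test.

**Question 1. When can a paper strip exaggerate the purity of this tracer?**

It can do so when the mobile phase is aqueous acetate/acetic acid. Free gallium may then appear at both Rf 0.2 and 0.95, and the faster portion is mistaken for gallium citrate. The remedy in that situation is iTLC-SG, which separates impurity and product at about 0.1 and 0.9.

**Question 2. Does the trainee need to change her strips?**

She does not, because her solvent is acetone/glacial acetic acid. In that mixture, paper retains free gallium near 0.3 while the product reaches the front. Laboratories do not all obtain the same behaviour, so anyone adopting a system should check it with eluate alone. Her eluate strip shows nothing at the product position.

**Question 3. What should she report?**

The ordinary calculation applies: purity = 100 × 78,400 / 80,000 = 98%. The batch passes this test without adjustment. She measures colloid as usual, taking the percentage of counts left at the origin of an iTLC-SG strip developed in acid-citrate-dextrose solution A.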